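Dear colleague,

Whenever you grow something that carries a handicap, you favour any descendants that are rid of it. A plasmid encoding a bacterial defence against phages can emerge from a routine cloning strain with disabling mutations, possibly because the working system hurts that host. A harmless edit then takes the blame for the lost protection. This brings me to your plan.

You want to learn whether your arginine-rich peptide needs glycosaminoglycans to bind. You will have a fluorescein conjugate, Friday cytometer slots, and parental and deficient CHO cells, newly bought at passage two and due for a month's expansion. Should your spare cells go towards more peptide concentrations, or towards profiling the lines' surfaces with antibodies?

Your month of expansion resembles the plasmid's stay in its host: what comes out is assumed to match what went in. If the deficiency fades, both binding curves converge, and extra concentrations only make a false claim of independence more persuasive.

Choose the antibodies. Heparan sulfate-positive cells can overrun a newly bought mutant stock within weeks. We don't know why, so I can't say that the defect is a handicap, or offer any equivalent of a kinder host. Stain both lines with 10E4 on each binding day, an hour after trypsinisation, and examine the histograms against a secondary-only control. If the mutant is mixed, seed 0.5–1 cell per well, screen about twenty clones, and compare a negative one with a positive sibling.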